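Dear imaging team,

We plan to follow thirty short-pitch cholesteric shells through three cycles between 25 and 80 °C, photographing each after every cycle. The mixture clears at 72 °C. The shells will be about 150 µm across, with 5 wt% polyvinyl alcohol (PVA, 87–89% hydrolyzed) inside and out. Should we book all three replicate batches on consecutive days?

Please book just a pilot for now. Your schedule assumes that a protective layer will last while the liquid under it changes phase in both directions. Parts of a stabilizer may sink into a disordered liquid and be ejected as it reorders, opening gaps in the layer.

Your PVA's acetate groups might behave that way. The explanation is untested, but the outcome is known: with 80–89% grades at your concentration, shells that withstand heating break within seconds of cooling into the cholesteric phase. Every replicate would end before its first photograph.

Since you must cross 72 °C, put 5 wt% of a 98% or 99+% grade in both aqueous phases, allowing time to dissolve it at 90–95 °C. These preserve the shells, though you'll see little or no anchoring change near clearing, and a fan texture afterwards.

Survival over repeated cycles isn't established, so take a small sample through all three. Approach clearing at about 0.3 K/min, start filming before each cooling, and count intact shells before and after each cycle. Use those counts to size and book the replicates.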